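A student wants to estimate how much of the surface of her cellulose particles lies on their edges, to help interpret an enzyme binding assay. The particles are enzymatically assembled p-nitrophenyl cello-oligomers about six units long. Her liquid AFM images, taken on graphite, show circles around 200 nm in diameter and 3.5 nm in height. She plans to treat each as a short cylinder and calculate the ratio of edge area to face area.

She should reimage the material on mica before calculating any areas.

Question 1. Why is her sensible height insufficient?

Thickness is roughly 0.5 nm per glucose unit, plus a little for the label, and both supports give about that. Yet graphite yields soft, poorly tracked circles where mica yields rigid sheets. Her ratio depends on the outline, which height cannot validate.

Question 2. How should she obtain usable outlines?

She should air-dry 60 µL of a 4 mg/mL aqueous suspension on 1 cm² of freshly cleaved mica for 16 hours, rinse it, and rehydrate it in 50 mM sodium acetate, pH 5.0. Using gentle tapping, she should keep only isolated sheets whose edges repeat on rescanning. Skipping the drying is an untested alternative.

Question 3. What can she then calculate?

For each sheet, the ratio is perimeter × thickness ÷ (2 × the area of one face). It describes mica-bound, dried and rehydrated particles. The evidence is slim, and either support might rearrange or select particles, so it only approximates the suspension in her assay.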